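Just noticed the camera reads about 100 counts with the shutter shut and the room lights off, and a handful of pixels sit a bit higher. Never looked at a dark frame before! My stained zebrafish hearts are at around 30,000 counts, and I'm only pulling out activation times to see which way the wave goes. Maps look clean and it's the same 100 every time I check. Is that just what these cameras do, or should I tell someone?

That's just what these cameras do, and there's no need to tell anyone. The manufacturer adds an offset, often exactly 100 counts, so that read noise isn't clipped at zero. The few brighter pixels are warm or hot pixels, which nearly every sensor has.

Your activation maps are unaffected, because adding a constant doesn't change when the upstroke happens. Even if you later measure fractional fluorescence changes, the offset is only about 0.3% of your signal, and you can simply subtract it.

For a handy reference, average about 100 dark frames at your usual settings and save the result with your data. It would only be worth mentioning if the level started wandering at the same settings, or new stripes appeared. Carry on with your maps.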